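Anyone folding DNA into nanoscale shapes would assume that days of slow cooling are safe insurance. From my reading, folding can be over in hours, and staying warm afterwards chiefly produces aggregates, probably as the finished shapes cling to one another.

I also read about freeing nuclei from frozen shrimp digestive gland. Thawing in buffer is enough, and routine detergent can destroy them, probably by direct contact. In each case, something added to guarantee completion reduces the usable yield.

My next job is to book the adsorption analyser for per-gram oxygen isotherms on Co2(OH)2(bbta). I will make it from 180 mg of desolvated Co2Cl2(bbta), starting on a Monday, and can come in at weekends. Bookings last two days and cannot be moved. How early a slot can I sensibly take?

The date depends on how forcefully I run the conversion, and forcing a step for certainty's sake can feed a competing process. My version of that insurance would be the published KOH treatment. It can form significant Co(OH)2, probably by robbing the linker of cobalt, so I might spend my slot measuring falsely low uptakes.

My reading suggests doing less, but here I need lower strength with ample time. I'll use three 24-hour soaks at room temperature, each in 180 mL of fresh 1 M aqueous ammonia, finishing on Thursday. Three daily water soaks take me to Sunday, followed by a methanol rinse and 12 hours under vacuum at 160 °C.

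Other labs' outcomes vary, so I need time to check for Co(OH)2 by diffraction and obtain chlorine, carbon and nitrogen analyses. I'll reserve the second week for those and book the start of the third.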